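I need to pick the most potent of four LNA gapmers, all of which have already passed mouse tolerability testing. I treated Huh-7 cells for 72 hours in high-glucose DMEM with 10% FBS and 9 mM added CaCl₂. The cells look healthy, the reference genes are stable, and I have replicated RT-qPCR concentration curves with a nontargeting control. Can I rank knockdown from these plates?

Yes, you can. The medium matters when hepatoma cells are used to judge hepatotoxicity, because glycolysis can hide mitochondrial injury. That question calls for two to five days in glucose-free medium with 10 mM galactose, 10% FBS and 9 mM added CaCl₂. You are measuring knockdown, however, and your safety evidence comes from animals. Normalize target RNA to the reference genes and then to untreated cells, and check that the nontargeting control stays flat. Fit each curve, and rank by IC50 and maximal knockdown.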